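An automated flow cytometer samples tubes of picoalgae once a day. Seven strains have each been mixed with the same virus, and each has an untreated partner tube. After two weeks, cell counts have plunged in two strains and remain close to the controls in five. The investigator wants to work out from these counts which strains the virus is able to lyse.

Suppose cells grow at rate g and are lysed at average rate k. During exponential growth, control counts follow N₀exp(gt) and treated counts follow N₀exp((g − k)t). Their ratio is exp(−kt), so a ratio near one shows only that k is small in that tube.

In soft agarose, the corresponding ratio of spot density to lawn density is exp(−k′t). Here cells are immobilised and the local dose differs, so nothing requires k′ to equal k. Local clearing may also be easier to see. Which influence matters most is unresolved, but more tubes only refine k. Plate-only lysis is the usual disagreement, and liquid-only lysis occasionally occurs.

It follows that every strain needs both measurements, with shared lysate, starters, light and temperature. Spot duplicate 3 µl drops on growing cells in 0.15% agarose and read at seven days. Follow tubes containing about 10^6 cells and 10^7 particles per ml for about fifteen days. Repeat disagreements with dilutions, looking for discrete plaques as evidence of propagation. Report lysis separately by format.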